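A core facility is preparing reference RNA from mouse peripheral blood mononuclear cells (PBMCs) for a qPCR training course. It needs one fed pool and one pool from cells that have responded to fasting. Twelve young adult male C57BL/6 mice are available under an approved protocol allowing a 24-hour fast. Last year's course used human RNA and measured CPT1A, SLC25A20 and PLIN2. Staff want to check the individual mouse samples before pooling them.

**1. The usual approach is to order mouse versions of the human assays and look for increases. What is wrong with that?**

It can condemn good material. Fatty acids released during fasting activate PPARα, and these three targets rise in human PBMCs. In mice fasted for 24 hours, PBMC Cpt1a and Slc25a20 do not clearly increase, while Plin2 decreases. The cause of this difference is unknown.

**2. What should staff measure, and how?**

They should test for decreases in Srebf1, Insig1 and Scd1, because falling insulin turns down the SREBP-1 pathway.

First, they collect fed blood two hours after lights-on, since partly fasted controls could conceal a decrease. About a week later, they sample the same mice at the same hour, at the end of the fast. On both days they record weight, glucose, insulin and β-hydroxybutyrate.

Next, they isolate PBMC RNA and run a pilot to estimate effect sizes and confirm that fed expression is comfortably detectable. They then assay all pairs and calculate the following for each gene:

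- ΔCt = target Ct − mean reference Ct
- ΔΔCt = fasted ΔCt − fed ΔCt
- Fold change = 2^(−ΔΔCt)

All three genes should give fold changes below one. This is judged across the group, because mice that start low tend to fall less.

**3. When is the material ready to pool?**

It is ready when the three genes decrease and the physiology agrees. Expect lower glucose and insulin, blood β-hydroxybutyrate around 1 mM, and loss of roughly an eighth of body weight. Flat Cpt1a or reduced Plin2 is then no reason for rejection. If the physiology changes but the panel does not, staff should investigate baseline feeding, detection limits and cell composition.

Support for this panel is narrow, and findings differ between laboratories. The pilot must therefore confirm the directions locally, and it should be repeated for females or another strain, diet or fasting duration.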